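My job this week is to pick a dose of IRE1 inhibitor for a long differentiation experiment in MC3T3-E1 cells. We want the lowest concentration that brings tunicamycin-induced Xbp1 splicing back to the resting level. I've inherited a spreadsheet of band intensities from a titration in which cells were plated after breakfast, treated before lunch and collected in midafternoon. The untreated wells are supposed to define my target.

I should rerun the titration with cells seeded at least 24 hours before treatment, and set my target from those controls. In this line, passaging alone drives substantial splicing, which crests around six hours after plating and fades to baseline within a day. The spreadsheet's untreated wells were collected near that crest, so matching them could mean choosing too little inhibitor. Skipping trypsin wouldn't fix this, because the response follows attachment and spreading. I'll plate today, keep the wells subconfluent, dose after a full day, and compare spliced over total Xbp1 across concentrations.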